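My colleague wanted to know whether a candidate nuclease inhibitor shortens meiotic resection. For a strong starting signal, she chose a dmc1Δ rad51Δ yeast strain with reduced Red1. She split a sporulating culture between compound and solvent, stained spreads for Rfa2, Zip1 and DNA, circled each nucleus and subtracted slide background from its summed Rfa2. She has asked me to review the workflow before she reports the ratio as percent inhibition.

The ratio cannot yet be called inhibition. Her strain is prone to large RPA clumps in DAPI-poor regions, and her circles would include them. Such clumps also arise without resection. They could dilute a real drug effect or, if the compound alters clumping, imitate one. Subtracting slide background leaves them in place.

I recommend three changes.

First, treat a matching rad50S strain with compound and solvent. It makes breaks but cannot resect them, so it reveals signal that a premeiotic control could miss.

Second, use those images to fix size and DAPI cutoffs for clumps. Working blind, score clump frequency in at least 100 Zip1-positive nuclei per condition. In those same nuclei, sum Rfa2 on chromatin outside clumps, without filling mask holes, and subtract retained area times background per pixel. This is not a validated assay, so abandon the imaging claim if rad50S stays well above baseline or the effect depends on the cutoffs.

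Third, compare resection smears on a hotspot Southern blot and measure break levels separately, because fewer breaks would also dim the chromosomes.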